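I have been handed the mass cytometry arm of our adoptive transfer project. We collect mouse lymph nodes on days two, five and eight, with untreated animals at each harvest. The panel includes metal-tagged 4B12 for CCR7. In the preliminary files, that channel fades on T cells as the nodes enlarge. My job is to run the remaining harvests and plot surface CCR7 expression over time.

What will my ion counts actually represent? They count bound antibody, and 4B12 binds less well when chemokine, particularly CCL19, sits on the receptor. If ligand builds up after transfer, I could draw a convincing downward curve with no change in surface CCR7. A metal tag does nothing to prevent that, so I need to stain each sample with and without its ligand stripped off.

Support for stripping comes from one mouse model, and other labs' experience varies. I'll check it here by loading control cells with CCL19 on ice, confirming that they dim, and trying acid exposures of 15–60 seconds. I want the shortest that recovers staining without harming viability, lineage markers or the CCR7 signal of unloaded cells.

Then I'll follow these steps at each harvest.

1. I'll keep fresh cells cold, since warmth allows both ligand release and receptor recycling.
2. I'll divide every animal's cells, untreated mice included, into acid and mock aliquots. Each needs a background tube lacking only anti-CCR7.
3. Before any antibody or fixative, I'll give the acid aliquot ice-cold 0.2 M acetic acid with 0.5 M NaCl for the chosen time. The mock gets neutral buffer.
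4. I'll immediately add excess cold buffered medium and wash twice.
5. I'll stain everything identically, cold if the signal allows, with a viability reagent.
6. Within matched subsets, I'll calculate S as median counts minus background and use 1 − S(mock)/S(acid) as a rough masked fraction.

I'll plot both curves and test whether washing changes the group difference. Recovery to the washed control level would suggest occupancy, whereas sinking controls would suggest acid damage. A persistent gap would send me to permeabilized staining and mRNA, because stripping cannot expose internalized receptor and several mechanisms may coexist.

To confirm the cause, I'll save tissue for measuring CCL19. Before saying anything about retention, I'll also need cell counts from nodes and target tissue.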